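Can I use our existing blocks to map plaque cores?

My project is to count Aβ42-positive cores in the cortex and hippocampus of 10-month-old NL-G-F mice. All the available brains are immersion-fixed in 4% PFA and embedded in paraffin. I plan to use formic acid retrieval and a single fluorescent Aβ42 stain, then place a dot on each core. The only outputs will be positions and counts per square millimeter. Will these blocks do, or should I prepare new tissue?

Those blocks will do, because you are only locating cores with Aβ42.

Fixative choice becomes a concern in this kind of material when you interpret plaque edges or Aβ38 staining. After PFA, NL-G-F plaques have a diffuse surround of Aβ38 and N-terminal Aβ, whereas after Bouin's or Davidson's they look compact. It is unknown which appearance reflects the living brain, and someone studying that surround should fix opposite hemispheres differently and compare them.

Your dots do not depend on the answer. In formic-acid-treated sections, Aβ42 marks the cores after all three fixatives, so there is no reason to use more mice for a second set of blocks.

Do keep the retrieval you have planned. Four minutes in 98% formic acid works, while citrate autoclaving leaves Aβ42 faint in PFA-fixed tissue from this line. Sample matched anatomical levels, hold the imaging settings and counting rule constant, and summarize the counts by animal. Go ahead with the PFA blocks and report the result as Aβ42-positive core density.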